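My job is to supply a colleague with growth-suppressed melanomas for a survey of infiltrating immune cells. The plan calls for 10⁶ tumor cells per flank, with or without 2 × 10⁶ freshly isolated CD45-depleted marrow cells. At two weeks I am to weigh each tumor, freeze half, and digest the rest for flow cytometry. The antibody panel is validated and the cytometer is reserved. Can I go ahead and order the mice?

The treatment is being used as a tool here, so its dose is easy to accept without asking whether it works. A surplus is presumably meant to guarantee the effect. But an excess guarantees nothing unless the response stays up as the dose increases, and if it drops away, everything downstream describes samples that lack the property of interest.

In this case the surplus is two stromal cells for every melanoma cell. I could hand over tumors labeled as suppressed that grew just like controls. My colleague might find similar infiltrates and wrongly decide that suppression doesn't involve immune cells.

So I won't order for the survey yet. Fewer of these cells can achieve more: growth can fall plainly with one per ten tumor cells, only a little with equal numbers, and not at all with the planned dose. I don't know why, and since labs get conflicting results, I must check it. I'll first give 10⁶ melanoma cells with no stroma, 10⁵, 10⁶ or 2 × 10⁶, about twelve mice apiece, and compare two-week weights. My default for the survey is 10⁵, provided that it reduces weight there and does so again in the cohort I hand over.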